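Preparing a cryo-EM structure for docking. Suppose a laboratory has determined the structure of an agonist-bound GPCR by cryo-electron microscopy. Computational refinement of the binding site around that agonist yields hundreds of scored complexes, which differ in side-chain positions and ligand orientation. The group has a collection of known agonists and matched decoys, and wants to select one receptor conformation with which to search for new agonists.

Docking screens see only the vacated pocket. Matching the experimental pose is therefore an unreliable criterion: a flipped ligand can shape the best pocket, and a faithful one can worsen the original. Keep about 25 well-scoring complexes regardless of pose, encode their residue interactions as fingerprints, and cluster by Jaccard distance, initially at 0.6. Benchmark every cluster's leader, singletons included, beside the unrefined structure, and choose by early recovery of agonists over decoys. Since the limited evidence comes from crystal structures, verify the choice with agonists excluded from selection.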